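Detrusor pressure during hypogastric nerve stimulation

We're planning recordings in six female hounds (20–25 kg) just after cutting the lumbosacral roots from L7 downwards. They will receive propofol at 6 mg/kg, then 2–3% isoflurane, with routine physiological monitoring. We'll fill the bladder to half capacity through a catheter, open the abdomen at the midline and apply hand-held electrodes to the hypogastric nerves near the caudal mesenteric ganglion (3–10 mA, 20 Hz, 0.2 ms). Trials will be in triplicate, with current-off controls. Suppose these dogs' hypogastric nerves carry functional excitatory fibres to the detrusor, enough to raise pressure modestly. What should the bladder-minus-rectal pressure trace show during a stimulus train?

My first thought is whether isoflurane could hide the contraction, since it depresses evoked potentials. Those responses depend heavily on central synapses, whereas here the electrodes drive peripheral efferent axons directly. Isoflurane can somewhat reduce ganglionic transmission and smooth muscle contractility, but it would have to nearly abolish them to erase the response. At 2–3%, I would expect some attenuation at most. The induction dose of propofol will have largely redistributed by the time of recording.

Next I consider the surgery. Cutting roots from L7 downwards interrupts the sacral parasympathetic supply but spares the hypogastric outflow, which arises from more cranial lumbar segments. Half filling should provide enough stretch for contraction to register, with the filling line closed.

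The handling and subtraction could also contribute. With the abdomen open, rectal pressure is an imperfect reference, and hypogastric stimulation can itself alter anorectal tone. That would matter if the rectal change approached the bladder response, but it should be small with the balloon well above the anal sphincter, and the separate channels will show it. Pressure from holding the electrodes should also appear in the current-off trials.

I would therefore expect a modest rise in bladder-minus-rectal pressure, roughly a few to ten cmH2O, beginning within a second or two of train onset. It may peak and fade during a longer train, then return towards baseline after stimulation ends. The rise should be evident in the bladder channel itself and absent with the current off.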